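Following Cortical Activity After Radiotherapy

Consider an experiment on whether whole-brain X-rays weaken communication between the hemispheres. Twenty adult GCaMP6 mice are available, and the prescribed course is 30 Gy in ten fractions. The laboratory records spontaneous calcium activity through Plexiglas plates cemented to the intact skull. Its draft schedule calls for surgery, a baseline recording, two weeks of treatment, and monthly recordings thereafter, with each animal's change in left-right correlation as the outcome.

Reverse the order of surgery and treatment. Such a course can degrade an implanted window's optics, lowering signal and correlations much as brain injury would. Baselines and shams both miss this, because their windows are unexposed.

Give up the baseline and randomize age-matched mice to radiation or sham anesthesia. Implant both cohorts roughly one to two weeks after the last fraction, then compare them at matched animal and window ages. That interval is unvalidated, and evidence for the damage is thin. To check it, track clarity in irradiated and sham windows on living mice.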